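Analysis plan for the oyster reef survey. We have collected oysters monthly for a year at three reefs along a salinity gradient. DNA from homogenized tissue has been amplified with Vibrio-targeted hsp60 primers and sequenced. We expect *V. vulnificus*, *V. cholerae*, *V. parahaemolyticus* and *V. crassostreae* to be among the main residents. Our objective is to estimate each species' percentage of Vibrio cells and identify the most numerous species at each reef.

Ranking species directly by reads could name the wrong one as most numerous. *V. vulnificus* and *V. cholerae* are likely to appear about twice as common as they are when each holds a fifth to a quarter of reads, whereas *V. crassostreae* may appear several times too rare. The first two encode hsp60 on both chromosomes. Because that cannot account for all the distortion, and primer affinity may play a part, we will base corrections on measured recovery.

**Read assignment.** The reference will consist of genome-derived hsp60 sequences cut to the amplified region, with both copies labeled. We will begin with a threshold of 90% identity to Vibrio to exclude off-target genera such as *Photobacterium*. Retained reads will be classified and the copies pooled within species.

**Standards.** The estimates depend chiefly on this stage. Counted cells of the main species will be combined in equal proportions and in at least two unequal proportions. These standards will undergo the same extraction, PCR, sequencing and filtering as the oysters.

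**Conversion.** The equal standard will define each efficiency as e = read share / cell share. Oyster read shares r will become cell shares through p_i = (r_i/e_i) / Σ(r_j/e_j). Species absent from the standards will be assigned a wide range of efficiencies, and we will present the resulting intervals.

**Validation.** The conversion must recover the unequal standards, whose residual errors will inform our uncertainty. Sequencing depth and replicate agreement will not count as evidence of accuracy. Total Vibrio qPCR will flag oysters with too few vibrios to supply adequate reads.

**Reporting.** We will name a leading species only where its lead survives these uncertainties. Should validation fail, we will present read shares and mark *V. vulnificus* and *V. cholerae* as probably overstated. That expectation has a narrow laboratory basis and no field confirmation, so our standards will take precedence if they point the other way.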